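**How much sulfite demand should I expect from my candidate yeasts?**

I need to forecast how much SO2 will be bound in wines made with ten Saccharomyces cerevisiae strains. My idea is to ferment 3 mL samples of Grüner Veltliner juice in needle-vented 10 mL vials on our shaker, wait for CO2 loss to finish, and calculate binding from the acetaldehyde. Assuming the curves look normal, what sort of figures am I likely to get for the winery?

Taken at face value, your figures would overstate the winery's sulfite needs. Shaking 3 mL in those vials gives acetaldehyde and acetic acid far above wine levels, with noisy replicates, even when mean CO2 curves look fine.

Each milligram of acetaldehyde binds about 1.45 mg of SO2. Ordinary wine's 20–80 mg/L therefore accounts for roughly 30–115 mg/L of bound SO2. Expect your estimates to land well above that.

Start instead with 5 mL, left undisturbed at 24 °C. It takes longer, but replicates agree better than with either 3 mL or 5 mL shaken.

Not every lab sees the same pattern, so try one strain first, with six vials apiece at 5 mL undisturbed, at 5 mL and 175 rpm, and in your proposed format. Compare means, standard deviations and coefficients of variation for kinetics and both compounds. Throw out any format far above that acetaldehyde range or wine's approximate 0.2–0.6 g/L acetic acid.

If undisturbed vials pass and are clearly tighter in both absolute and relative terms, use them to compare sulfite binding across your ten strains.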